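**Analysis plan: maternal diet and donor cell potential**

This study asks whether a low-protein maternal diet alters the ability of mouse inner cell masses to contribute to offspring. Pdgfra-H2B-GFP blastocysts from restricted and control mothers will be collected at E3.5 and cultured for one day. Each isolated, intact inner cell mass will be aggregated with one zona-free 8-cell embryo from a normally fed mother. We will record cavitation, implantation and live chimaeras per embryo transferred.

**Assembly requirement.** In both diet groups, the primitive endoderm will be positioned against the host blastomeres. An operator blind to diet will identify the GFP layer, attach that face in M2 containing 300 µg/ml phytohaemagglutinin, rinse the pair, and verify its position in the KSOM well. Any donor with a sorted layer will be treated this way, regardless of cell number.

**Rationale.** Unguided pairing leaves some endoderm pointing outward, where it persists instead of being covered by host trophectoderm. These embryos can implant but are lost before birth. Birth rates would then partly measure how pairs happened to land.

**Quality control.** Aggregates showing reporter signal on their outer surface will be withheld from transfer, and these exclusions will be reported by diet. Because the supporting evidence is limited, a 48-hour pilot will confirm complete enclosure by CDX2-positive cells.

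**Outcomes.** The primary outcome is live chimaeras per verified aggregate transferred. Cavitation and implantation will be descriptive only, since neither demonstrates correct enclosure. Planning will assume that roughly a third of correctly assembled control embryos reach term.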